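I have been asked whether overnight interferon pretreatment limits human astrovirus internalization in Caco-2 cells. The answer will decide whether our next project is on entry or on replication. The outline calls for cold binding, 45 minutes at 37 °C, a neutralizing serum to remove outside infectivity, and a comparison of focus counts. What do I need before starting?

I need a reason for those 45 minutes. They match half-maximal genome release, but with one human astrovirus in these cells, becoming safe from antibody takes longer: about an hour for half the virus with one monoclonal, and double that with one serum. If my controls have barely begun escaping, I will have little signal in which to see a reduction.

So vehicle-treated cells go first, with our serum, at 0, 30, 60, 120, 180 and 240 minutes. At each time I will divide foci by those in a partner well without serum. The zero sample must be nearly blank, or I fix the neutralization or temperature control and repeat. I want warmed points below and above one half before I interpolate, and later points if the curve is still climbing.

Interferon can also reduce foci by acting after entry, so each treatment needs its own wells without antibody. Any fold change in escape time needs checking by an antibody-free assay before we build a project on it.

I will run the vehicle curve this week, then center the interferon comparison on its half-time, with identical serum handling throughout.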